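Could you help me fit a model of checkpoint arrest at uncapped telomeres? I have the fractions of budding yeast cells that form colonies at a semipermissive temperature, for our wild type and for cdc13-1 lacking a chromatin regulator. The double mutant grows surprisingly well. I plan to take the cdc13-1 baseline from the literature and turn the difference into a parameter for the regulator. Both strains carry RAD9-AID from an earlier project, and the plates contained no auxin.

A rescued fraction reflects every altered allele in the strain, including a degron that was never induced. Such a tag can reduce abundance by around an order of magnitude without TIR1. Healthy cells need little Rad9, whereas cdc13-1 arrest depends on it, so your parameter could absorb a large tag effect that the wild type never reveals. I would work in this order.

1. Measure Rad9 in stage-matched tagged and untagged cells, using an antibody that recognizes the native protein.
2. Plate wild type, both single mutants and the double, each with tagged and untagged RAD9, from independent cultures.
3. Calculate the double mutant's colony-forming fraction minus that of cdc13-1 separately for each background. Drop the literature baseline.
4. Fit the regulator's parameter to the untagged difference and its uncertainty. If the tag rescues alone, model it as another suppressor. If rescue requires both changes, include a joint term.
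5. Before modeling the tag as reduced dosage, check that restoring Rad9 reverses its effect.

Your tag may well be harmless. If levels and mutant growth match, you can use both backgrounds.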